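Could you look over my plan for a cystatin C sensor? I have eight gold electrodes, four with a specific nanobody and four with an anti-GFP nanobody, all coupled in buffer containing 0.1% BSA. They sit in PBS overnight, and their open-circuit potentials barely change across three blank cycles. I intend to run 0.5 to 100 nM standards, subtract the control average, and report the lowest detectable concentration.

Change the overnight bath: put all eight electrodes in 10 nM lysozyme in 1× PBS at 4 °C. BSA-blocked controls can climb in potential after touching proteins that wash off, which blank cycles never test. Subtraction would then enlarge a falling signal or shrink a rising one, distorting your detection limit.

In the morning, rinse with 1× PBS and allow 15 minutes in blank sample buffer at room temperature. Rinse and record baselines in 0.001× PBS. Incubate each standard for 15 minutes at physiological ionic strength, then rinse and read as before.

The evidence for this recipe is limited, so run treated and untreated spare controls through all standards and analyte-free matrix. Treated ones should vary no more than blanks. If untreated ones also pass, you can omit lysozyme. Inspect individual traces to confirm that the sensors supply the dose response, and challenge them with unrelated proteins. Place your cutoff three standard deviations from the protein-exposed control mean, in the binding direction. Should lysozyme impair binding, try other dilute protein blockers.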